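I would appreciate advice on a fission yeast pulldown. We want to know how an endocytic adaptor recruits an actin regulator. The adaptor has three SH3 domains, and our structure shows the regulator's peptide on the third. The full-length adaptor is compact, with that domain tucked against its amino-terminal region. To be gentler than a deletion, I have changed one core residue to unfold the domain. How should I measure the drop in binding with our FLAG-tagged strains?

The domain you are unfolding is also the one tucked against the amino terminus, and it has two relatives in the same chain. Your substitution may release a closed adaptor just as a deletion would. If wild-type is mostly shut and those relatives recognise the peptide, plan for a rise in binding. Unsaturated recovery approximates a sum over sites, each weighted by its accessible fraction divided by Kd, and two uncovered sites can outdo one largely hidden site.

Run tag-only, wild-type and mutant pulldowns at least three times, and express the regulator signal per captured adaptor. Report those values directly if wild-type is near background.

Alongside them, use a regulator lacking its motif. That tests necessity without disturbing the adaptor and should eliminate any extra recovery. Then try each SH3 domain alone, with a predicted non-binding fragment as a control. If only the third binds, your expected drop is the likely outcome.

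Support for the opening mechanism is slight, so check it with an independent activating mutation, both with and without your substitution.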